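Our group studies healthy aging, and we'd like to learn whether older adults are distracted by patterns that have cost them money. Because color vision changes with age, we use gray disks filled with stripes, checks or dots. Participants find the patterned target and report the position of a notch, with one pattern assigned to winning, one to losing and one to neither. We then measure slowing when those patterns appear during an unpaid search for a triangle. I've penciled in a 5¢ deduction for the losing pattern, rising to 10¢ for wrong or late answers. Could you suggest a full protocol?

The larger deduction for wrong or late answers is the main thing to fix. The incentive to find a pattern equals its expected payoff when answered correctly minus its expected payoff when missed. Yours is +5¢, so the losing pattern could become distracting because spotting it saves money.

Instead, let mistakes and late answers leave the balance untouched for all three patterns. When someone correctly reports the losing pattern, take 10¢ eight times out of ten and give 10¢ the other two, in random order. Use the opposite odds for the winning pattern and no payment for the neutral one. The incentives become −6¢, +6¢ and zero. Rotate pattern assignments across people, supply $10 initially, and explain only that they may win or lose money.

Ignoring the losing pattern is now the best strategy, but people tend to go on answering. The evidence for that is limited and comes from color tasks, so check it with your patterns and age group. Start from 600 trials and an 800 ms window, which you will probably need to lengthen, and follow each pattern's accuracy and timeouts across pilot blocks.

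Some extra misses on the losing pattern are likely. To stop them from reducing its practice, have the program track correct answers and always serve the pattern with the fewest, drawing lots for ties.

During the triangle search, show the winning, losing, neutral or no trained pattern. Judge slowing against neutral, which shares the others' history as a target. Make sure the winning pattern captures attention, compare it directly with the losing one, and evaluate losing versus neutral with a Bayes factor. Power the study for differences of roughly 10 to 20 ms.

At debriefing, ask why money came and went. Treat any mention of pattern as awareness, and test whether distractor effects depend on it. Purposely detecting and passing over the losing pattern should produce capture, most clearly in aware people. If neither capture nor that dependence appears, purposeful withholding is less likely, though not eliminated.

Keep your claims to small financial losses, and do not read an absence of slowing as evidence for or against suppression.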